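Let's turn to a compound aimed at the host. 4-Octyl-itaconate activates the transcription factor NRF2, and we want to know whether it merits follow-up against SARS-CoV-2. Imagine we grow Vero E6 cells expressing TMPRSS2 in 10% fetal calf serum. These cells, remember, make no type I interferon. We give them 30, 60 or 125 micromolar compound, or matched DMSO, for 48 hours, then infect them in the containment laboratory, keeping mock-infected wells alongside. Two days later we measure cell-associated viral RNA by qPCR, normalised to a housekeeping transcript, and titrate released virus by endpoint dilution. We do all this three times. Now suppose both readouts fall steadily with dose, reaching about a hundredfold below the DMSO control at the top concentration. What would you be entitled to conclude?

The first alternative I would weigh is that you have simply lost the cells that make virus. 4-Octyl-itaconate is a thiol-reactive electrophile, and the exposure is long. But for cell loss alone to lower the titre a hundredfold, you would need to lose roughly 99% of the monolayer, which would be obvious in the treated mock wells and the raw housekeeping signal. It also wouldn't readily explain an equal fall in viral RNA per housekeeping transcript. These concentrations are within the range cultured cells commonly tolerate in serum, so killing is an unlikely explanation. The compound could shift the reference transcript somewhat, but hardly a hundredfold, and the titration doesn't depend on that reference.

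The other ingredients offer little to explain it away. DMSO is matched, and serum binding or ester hydrolysis would mainly reduce the available dose. Compound carried into the titration is diluted along with the virus, leaving very little in the wells that determine the endpoint, and carryover couldn't account for the RNA result anyway.

The compound's other chemistry does matter for mechanism. It activates NRF2 by modifying cysteines on KEAP1, but it modifies other proteins too, including glycolytic enzymes. Those effects would also increase with dose, so your dose response can't tell you which target is responsible.

You can conclude that pretreatment inhibits SARS-CoV-2 replication in these cells in a dose-dependent way, reducing viral RNA and infectious yield about a hundredfold at 125 micromolar, and that this doesn't require type I interferon production. That merits follow-up. You haven't yet established NRF2 dependence, the step inhibited, or benefit once infection is under way. I would next quantify viability in the mock wells to put a number on selectivity, test NRF2 depletion, and try human airway cells, including dosing after infection.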